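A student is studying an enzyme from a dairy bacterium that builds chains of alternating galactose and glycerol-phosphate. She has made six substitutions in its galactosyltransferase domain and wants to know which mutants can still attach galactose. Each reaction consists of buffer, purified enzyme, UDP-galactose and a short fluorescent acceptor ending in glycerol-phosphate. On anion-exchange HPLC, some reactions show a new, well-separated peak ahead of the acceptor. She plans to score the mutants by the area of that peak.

**Question 1. Could extended chains be hiding under her acceptor peak?**

That is a real risk when this kind of enzyme has both of its donors. Galactose reduces retention and glycerol-phosphate increases it, so short chains carrying several complete repeats can elute almost with the starting material. Such products should be scored on a high-percentage polyacrylamide gel. Her mixtures, however, contain UDP-galactose as their only donor. The enzyme can add one galactose and must then stop, leaving nothing to cancel the shift. HPLC is the appropriate readout, and she needs no gel.

**Question 2. How should she turn the traces into scores?**

She should first fix the acceptor's position with a no-enzyme control and the product's position with wild type. An earlier product is expected, because the chain has gained a sugar without gaining charge. Reactions lacking donor or acceptor should lack this peak.

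Next she should integrate both peaks and calculate the converted fraction as P/(P + A), where P is the product area and A is the remaining acceptor area. Multiplying by the starting acceptor concentration gives the product concentration, provided the tag fluoresces equally in both compounds. A mutant counts as active when its product peak reproducibly exceeds background. For comparing rates, she should use equal enzyme concentrations and early time points, since fast and slow enzymes look alike once the acceptor is used up.

**Question 3. What can she conclude from those scores?**

A mutant that gives the earlier peak can transfer galactose, which answers her question. A mutant that gives none, even after a longer incubation alongside a working wild type, has no detectable galactose transfer under those conditions. She should describe the positives as capable of a single transfer. Polymerization also requires the glycerol-phosphate step and repeated cycling, which these reactions do not test.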